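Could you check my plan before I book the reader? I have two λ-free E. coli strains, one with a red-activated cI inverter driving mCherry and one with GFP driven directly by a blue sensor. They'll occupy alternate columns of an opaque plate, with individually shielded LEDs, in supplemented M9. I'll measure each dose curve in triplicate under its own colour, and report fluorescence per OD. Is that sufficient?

Whenever an inverting circuit appears beside another, I ask where its repressor goes, since that protein peaks when the output is dark. Inside a shared cell, a cI inverter can then lower a reporter that it was never designed to control. The mechanism is unknown, but the result can be a blue curve that reads low without red light, opposite to the burden expectation.

That requires both circuits to be in the same culture, at the very least. Your GFP cells make no cI and have wells to themselves, so the inverter's state can't reach them.

Go ahead as planned. Include a zero-light point for each strain, subtract the backgrounds, divide by OD, and fit each curve separately.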